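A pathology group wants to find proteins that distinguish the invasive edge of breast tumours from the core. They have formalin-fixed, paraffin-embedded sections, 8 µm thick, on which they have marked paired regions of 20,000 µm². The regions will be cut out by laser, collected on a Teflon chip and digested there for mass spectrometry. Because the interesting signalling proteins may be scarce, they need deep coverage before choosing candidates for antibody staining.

**Question 1. Which starting solution gives the best chance of a full candidate list, and why?**

Use about 13 µL of 25 mM triethylammonium bicarbonate (TEAB) in water, without detergent, as a droplet hanging from the chip. Dodecyl maltoside (DDM) is customary for limiting adsorption, but Teflon and the small contact area probably leave little to prevent. Expect identifications to fall as DDM rises, with no beneficial low dose. It also lowers the surface tension holding the drop. Proteins missed now cannot become candidates later.

**Question 2. How should the regions be processed?**

1. Cover each with 13 µL of the buffer. If collecting into liquid, start with 15 µL and finish within 40 minutes to allow for evaporation.
2. Invert the chip over a prechilled 96-well plate, whose enclosed wells keep the drops humid.
3. Heat on a 90 °C block for 40 minutes, block lid off, and cool for five minutes. Drops should stay suspended and lose only about 1 µL.
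4. Add 2.5 µL of trypsin/Lys-C at 10 ng/µL. Five cells or fewer would need 5 ng/µL.
5. Digest, still hanging, for one hour at 37 °C. Digesting on the C18 tip can cost half the identifications.
6. Add 1 µL of 10% formic acid and spin into conditioned C18 tips at 800 × g for one minute.
7. Search the spectra without fixed cysteine alkylation.

**Question 3. What should be verified before using the paired regions?**

Support comes from one laboratory, and results elsewhere are mixed. Compare zero DDM with additions such as 0.02% and 0.2%, using at least five matched spare regions each. Search conditions separately and assess identifications, coefficients of variation and missed cleavages. Include reagent and empty-membrane blanks, which can yield hundreds of protein groups. Examine membrane proteins specifically if they matter, since a little DDM may raise their share while lowering the total.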